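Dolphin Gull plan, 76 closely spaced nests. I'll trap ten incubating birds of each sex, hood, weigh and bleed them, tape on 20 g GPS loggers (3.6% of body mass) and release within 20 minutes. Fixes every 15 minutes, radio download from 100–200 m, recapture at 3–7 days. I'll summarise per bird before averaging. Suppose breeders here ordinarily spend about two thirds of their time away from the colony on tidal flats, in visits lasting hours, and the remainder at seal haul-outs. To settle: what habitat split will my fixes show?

The fixes should show about two thirds of time away from the colony on tidal flats and one third at seal haul-outs, with some scatter among birds.

Visits lasting hours are well sampled at 15-minute intervals, and 3–7 days gives roughly 300–670 fixes per bird, including those at the nest, across many tides. Excluding colony and commuting fixes leaves the habitat use I want, and summarising per bird stops long records from dominating.

Could trapping and tagging make birds desert or lose eggs, so that I end up tracking failed breeders? To shift the split much, many of the twenty would have to fail and then also change where they feed. That is unlikely with handling under 20 minutes and a 3.6% load carried for a few days. Both sexes incubate, so the mate can cover the eggs, and downloading from 100–200 m adds little disturbance. Any unsettled hours after release are a small part of each record. I expect roughly 2:1 in favour of the flats.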